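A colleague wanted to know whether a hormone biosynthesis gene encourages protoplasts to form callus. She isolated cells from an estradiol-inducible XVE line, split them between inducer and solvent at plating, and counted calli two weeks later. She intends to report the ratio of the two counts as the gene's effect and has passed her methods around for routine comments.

The ratio assumes that the gene is off in solvent. XVE can leak enough to promote callus already, making a helpful gene appear inactive or inhibitory. She should repeat the experiment with wild type prepared in parallel, comparing the genotypes directly when untreated, in solvent and at each estradiol dose, including a low one. She should also try induction just before the first divisions, which can outperform induction at plating. Her original ratio is a valid test if the uninduced line matches wild type in both transcript level and callus formation.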